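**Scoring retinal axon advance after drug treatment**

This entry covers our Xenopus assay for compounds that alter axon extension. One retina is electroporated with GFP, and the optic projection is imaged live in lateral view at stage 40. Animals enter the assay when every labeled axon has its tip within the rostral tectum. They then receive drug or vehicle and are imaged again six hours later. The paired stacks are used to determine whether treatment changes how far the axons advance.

Use the ordinary measurement of axon advance. Length scores can miss a defect when treatment starts before a densely labeled tract reaches a choice point, because some axons may stop there while the rest set a normal front. That situation calls for dividing the greatest width beyond the turn by the width at it. Here, all labeled axons have cleared the mid-diencephalic turn before dosing, so the drug cannot make them stall there.

1. **Code the image pairs.** Locating a faint tip takes judgment, and knowing the treatment can bias the decision.
2. **Check image quality at both times.** Apply the same exclusion rules to every group, because fading label or a cropped stack can resemble retraction.
3. **Align each pair on anatomical landmarks.** A change in mounting angle alters apparent length. Do not align on the tips, since their movement is what you are measuring.
4. **Measure from the rostral tectal border to each identifiable tip.** Follow the axon through the stack, because a straight line underestimates a curved path. For branched axons, use the same rule for choosing the main branch throughout.
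5. **Subtract the starting length from the final length.** Divide by the elapsed time to obtain a rate. Retain zero and negative values, since pausing and retraction may be effects of the compound.
6. **Calculate one mean per animal.** Axons in the same brain share their exposure and environment, so they are not independent replicates.
7. **Compare with vehicle-treated siblings.** Keep temperature matched and account for clutch, because both influence development. Report the difference in advance with its confidence interval.

Describe the outcome as an effect on extension within the tectum, since that is where the axons were during exposure.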